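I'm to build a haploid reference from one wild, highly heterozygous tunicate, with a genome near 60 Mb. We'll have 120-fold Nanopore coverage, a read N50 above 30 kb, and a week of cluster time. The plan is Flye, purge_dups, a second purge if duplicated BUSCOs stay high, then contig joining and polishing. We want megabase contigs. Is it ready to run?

Noisy reads are the obvious worry, but this depth gives plenty for a consensus.

What bothers me is that every correction comes after the building is done. When an assembler receives two conflicting versions of a region, it meets a fork, often writes out both, and stops extending. Deleting one afterwards leaves the break in place.

My two versions are the animal's haplotypes, so I could get too many gene copies on needlessly short contigs, and blame the library.

If one purge falls short, I'll use it to change the input. I'll align the reads to the whole draft, haplotigs included, with LAST and last-split, discard those assigned to haplotigs, and keep everything else, even unaligned reads. Then I'll rerun Flye from scratch and repeat, resetting the depth cutoffs each time, until purge_dups flags nothing. I'll save every round and polish the one that best balances N50 against duplicated BUSCOs without losing completeness, even if it isn't the last.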